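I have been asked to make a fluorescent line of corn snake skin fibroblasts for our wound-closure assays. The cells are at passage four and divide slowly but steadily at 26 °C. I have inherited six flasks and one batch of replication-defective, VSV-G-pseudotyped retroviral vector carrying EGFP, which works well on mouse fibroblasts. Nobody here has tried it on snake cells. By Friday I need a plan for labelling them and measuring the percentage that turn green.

What catches my eye is that these cells live eleven degrees below the temperature a mammalian vector is suited to. Infecting them in their usual incubator would spare them heat stress, but would probably leave few labelled. Vector enzymes such as integrase may need the warmth, although that explanation is untested. I should choose the infection temperature separately from the growth temperature.

Sea turtle fibroblasts tolerate a night at 37 °C, and roughly a third can be labelled that way. The evidence is thin and may not carry over to snakes, so I will start with a pilot at biosafety level 2.

1. I will grow the cells in six-well plates at 26 °C to about 40% confluence.
2. Each test well will get 2 mL of equal parts filtered supernatant and complete medium, with polybrene at 6 µg/mL, within the conventional 4–8 µg/mL range.
3. I will incubate replicate wells at 26, 30 and 37 °C for 16 hours in humidified 5% CO₂, keeping the batch and dose identical. At each temperature, vector-free wells with and without polybrene will separate heat damage from reagent toxicity.
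4. I will replace the inoculum with 2 mL of fresh medium and put every plate at 26 °C.
5. I will count green cells at about three days and again at five to seven days, because division is slow.

The winning condition will be the one with the most viable fluorescent cells that resume dividing. If 37 °C harms them, I will shorten the exposure or settle for 30 °C. Only after that would I consider concentrating the vector or adding more polybrene.

Before handing over the line, I will compare its morphology and karyotype with those of the parental cells. Routine culture stays at 26 °C, since surviving one warm night does not show that they can live there.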